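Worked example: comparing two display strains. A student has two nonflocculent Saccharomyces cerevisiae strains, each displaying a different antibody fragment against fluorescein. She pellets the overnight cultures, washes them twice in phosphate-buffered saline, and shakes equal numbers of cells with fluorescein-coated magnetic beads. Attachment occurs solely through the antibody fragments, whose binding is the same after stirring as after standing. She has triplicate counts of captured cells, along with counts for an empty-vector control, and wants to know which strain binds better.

Subtract the empty-vector count from each strain's count and compare the means, confirming the difference in independent cultures.

Washing distorts such measurements when the binding protein is activated by force. With the adhesin Als5p, a single spin and gentle resuspension can nearly double initial binding, so those cells should be grown in buffered medium and assayed directly. Here, however, attachment depends on antibody fragments that are unaffected by earlier agitation. The washes have nothing to activate, and they put both strains in the same buffer. The student should keep her protocol and use her counts.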